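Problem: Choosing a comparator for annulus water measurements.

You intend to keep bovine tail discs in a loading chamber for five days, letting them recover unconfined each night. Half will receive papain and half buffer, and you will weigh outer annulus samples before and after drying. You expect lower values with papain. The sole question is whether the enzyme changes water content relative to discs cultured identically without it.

Solution: Use the buffer group. Trouble arises when a gap between these groups is read as water lost since dissection, because control annulus can take up water while digested annulus stays close to fresh tissue. That varies between laboratories, and such a claim needs checking against day 0 discs. Here the question concerns the enzyme's effect within culture, for which buffer-injected discs are the correct reference whether they swell or not. Harvest both groups at the same stage of recovery, calculate papain minus buffer within each animal, and report the mean difference with its confidence interval.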